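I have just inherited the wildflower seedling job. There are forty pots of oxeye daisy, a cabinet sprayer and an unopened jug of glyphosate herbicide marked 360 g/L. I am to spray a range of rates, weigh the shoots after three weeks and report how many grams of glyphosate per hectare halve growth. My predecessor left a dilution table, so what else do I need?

That table rests entirely on the printed 360. If the jug were a fifth weak, my endpoint would come out 25% too high, and calibrating the cabinet would never tell me. I can't guess the error's direction, either.

I'll have three portions assayed by validated chromatography against a certified standard, then rebuild the table. I'll also get each stirred mix analysed as loaded, and weigh sprayed discs before, during and after the series. Shoot weights then go against measured g/L × measured L/ha, the rate my daisies actually received.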